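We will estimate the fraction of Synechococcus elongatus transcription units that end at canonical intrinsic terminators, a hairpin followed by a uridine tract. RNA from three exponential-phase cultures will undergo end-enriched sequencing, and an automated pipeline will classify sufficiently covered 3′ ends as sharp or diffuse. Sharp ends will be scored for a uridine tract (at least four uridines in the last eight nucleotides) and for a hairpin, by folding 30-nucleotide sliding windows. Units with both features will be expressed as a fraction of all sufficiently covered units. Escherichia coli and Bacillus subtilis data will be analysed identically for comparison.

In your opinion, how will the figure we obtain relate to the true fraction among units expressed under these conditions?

I first wonder whether the sequenced end is where polymerase actually stopped. Exonucleases can trim a terminated transcript, removing uridines and making a real terminator fail the test. They can also trim a longer transcript back to an unrelated hairpin. The second case will usually lack a uridine tract and be correctly excluded. The first would cause an undercount, but a terminator hairpin protects the nucleotides immediately after it, and requiring only four uridines in eight tolerates some shortening. A large error would need extensive removal of the tracts. I have no particular reason to expect that, and it would be visible as genomic T runs just beyond the mapped ends.

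Next I consider whether the scoring rules are too loose or too tight. With uridine at roughly 22–25% of bases, about 8–11% of random eight-nucleotide stretches would pass. A false call also needs a sharp end and a hairpin, so I would expect chance matches to add only a few percentage points overall. In the other direction, a 30-nucleotide window accommodates a stem of about 13 base pairs with a small loop. That covers typical terminators, and the upper part of a longer hairpin will often still be detected.

Then I check the denominator. Sharp ends are easier to locate than diffuse ones, so counting only units with clear peaks could inflate the fraction considerably. Here, though, all sufficiently covered units count, including those with diffuse ends. The coverage threshold still favours abundant transcripts, but the excluded units would have to be both numerous and very different to change the broad picture.

I expect your figure to be a reasonable approximation of the true fraction among adequately expressed units, with modest errors in both directions. It should also support comparison with E. coli and B. subtilis, although I would not interpret differences of a few points, given their different base compositions.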